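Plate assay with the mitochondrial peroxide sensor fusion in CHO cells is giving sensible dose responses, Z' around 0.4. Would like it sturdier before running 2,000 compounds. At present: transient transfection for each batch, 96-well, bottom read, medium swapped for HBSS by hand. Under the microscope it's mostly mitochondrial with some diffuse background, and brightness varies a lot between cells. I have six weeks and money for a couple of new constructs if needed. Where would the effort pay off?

Put most of the effort into stable cells, because transient expression probably drives both the variability and the diffuse background.

1. Start selection now, ideally using lentivirus or a transposon. Around week three, sort a narrow, moderate brightness band, confirm localisation, and freeze one screening bank. Cloning would be tight in six weeks.
2. Meanwhile, standardise the HBSS swap with a dispenser or gentle multichannel pipetting, leaving a fixed residual volume.
3. Read ratiometrically if the sensor allows, and take a baseline before adding compounds.
4. Buy a peroxide-insensitive control construct for counterscreening. Try a tandem targeting sequence only if dim cells remain diffuse.

In week five, run control plates on three days, aiming for Z' above 0.5. If the pool lags, freeze one large transient batch and screen in duplicate.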